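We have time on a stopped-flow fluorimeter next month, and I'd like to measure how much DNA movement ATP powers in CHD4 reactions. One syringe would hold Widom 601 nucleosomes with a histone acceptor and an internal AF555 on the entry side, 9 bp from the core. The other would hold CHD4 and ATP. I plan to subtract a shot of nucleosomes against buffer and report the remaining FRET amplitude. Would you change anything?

Your enzyme and ATP arrive together, so the amplitude includes binding, which a buffer shot cannot remove. At the single-molecule level, CHD4 without ATP raises FRET on this substrate by about half as much as with ATP. That rise is gradual, so you can't assume the slow phase is all motor activity. Measure its share in your bulk signal directly.

Collect three matched sets of shots, mixing nucleosomes with CHD4 only, CHD4 plus non-hydrolysable AMP-PNP, and CHD4 plus ATP. Measure the rises over the same time window and subtract each control in turn from the ATP value.

The dye you have chosen also cuts down CHD4 sliding at that position. Experience is mixed across labs, so remodel your particles beside otherwise identical ones lacking it, run a native gel and visualise both with one stain. A consistent shortfall means that your amplitude describes a hindered substrate.

Report the rise left over beyond both enzyme controls as the hydrolysis-dependent signal, and show the gel next to it.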